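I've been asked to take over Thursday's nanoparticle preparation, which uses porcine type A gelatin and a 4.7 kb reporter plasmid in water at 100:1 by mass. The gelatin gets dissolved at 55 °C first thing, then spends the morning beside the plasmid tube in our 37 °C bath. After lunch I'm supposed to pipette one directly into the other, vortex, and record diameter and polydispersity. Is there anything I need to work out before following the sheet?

The 55 °C on the sheet makes me pause, because these are the materials and the ratio for which mixing temperature matters. When plasmid goes into gelatin that is still that hot, the particles come out over twice as large as they do at 37 °C, with a much wider spread. If I were pipetting from a freshly heated stock, I would have to let it cool.

But what temperature will my stock actually have? By lunchtime it will have spent hours in the same 37 °C bath as the DNA. The hot step is over long before the two meet. It makes no difference whether hot mixing does its damage through loose packing of melted chains or through spare gelatin linking complexes on the way down from 55 °C. My mixture never starts at that temperature, and dissolving hot followed by mixing at 37 °C works at this ratio.

So the sheet is right as written. On Thursday I'll combine the solutions straight from their shared bath, vortex, and take the size readings.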